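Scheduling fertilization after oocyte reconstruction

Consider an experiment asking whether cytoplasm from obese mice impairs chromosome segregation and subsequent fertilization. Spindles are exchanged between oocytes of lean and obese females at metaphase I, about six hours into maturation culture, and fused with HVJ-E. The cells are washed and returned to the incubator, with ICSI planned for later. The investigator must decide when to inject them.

Follow the conventional sequence: let the reconstructed cells extrude the first polar body, confirm a metaphase II spindle, and then inject.

A different order deserves consideration when the exchange itself happens at metaphase II. Manipulation can break that arrest before sperm arrives, which favors injecting first and transferring immediately. That advantage has not appeared in every laboratory and should be checked locally against the usual order.

Here the exchange occurs at metaphase I, hours before that arrest is established. Continued meiosis is intended, and earlier injection would merely deliver sperm to immature eggs.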